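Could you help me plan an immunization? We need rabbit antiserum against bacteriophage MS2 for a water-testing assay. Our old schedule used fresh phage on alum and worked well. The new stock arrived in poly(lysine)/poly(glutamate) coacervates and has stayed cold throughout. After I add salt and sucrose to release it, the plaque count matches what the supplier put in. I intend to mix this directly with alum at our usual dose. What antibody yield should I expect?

Most people would match the plaque count to the old dose and expect the same serum, or a better one, since polycations can be adjuvants. Plan for less IgG instead. Plaques show that the phage can infect, but release leaves both polypeptides in your injection. They may cover dominant epitopes while sparing receptor binding, or compete for alum. The salt and sucrose might also disturb adsorption. These mechanisms are unproven, and applying such narrow evidence to MS2 is an extrapolation, so check as follows.

1. Examine the released stock under a microscope at injection concentration. Full plaque recovery can coexist with undissolved droplets. If you see any, measure antigen in both phases.

2. Compare antibody binding to released and fresh phage in solution at equal capsid concentration, using your old antiserum. Weaker binding suggests masking.

3. Spin down the alum in each final mixture and calculate the adsorbed fraction as 1 − (supernatant antigen / total antigen). Include a tube without alum, because droplets also pellet. Poorer adsorption with polypeptides suggests competition.

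4. Run an unheated pilot with fresh phage in buffer, fresh phage in release solution, that mixture plus polypeptides, and released phage. Match antigen and alum doses, and add a polypeptide-only control. Successive comparisons estimate the effects of vehicle, polypeptides, and encapsulation. If feasible, repeat without alum. A remaining deficit argues against alum interference alone.

5. Titrate the sera against native MS2. Divide the geometric mean IgG titer for released phage by that for fresh phage, and calculate a confidence interval. Keep your old schedule only if the lower bound exceeds a margin chosen beforehand.

If the response falls short, try removing the polypeptides before adding alum, or ask for shorter or charge-patterned ones that dissociate more easily. These fixes are untested, so judge them by the antibodies they raise.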